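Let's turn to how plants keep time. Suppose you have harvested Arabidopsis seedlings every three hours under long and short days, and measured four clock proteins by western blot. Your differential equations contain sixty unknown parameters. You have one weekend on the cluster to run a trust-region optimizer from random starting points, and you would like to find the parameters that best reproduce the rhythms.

Those bands come from a few visible members of a mostly hidden network, so one rate can compensate for another. Your optimizer crosses the resulting flat valleys using estimated curvature, whether Gauss-Newton, BFGS or SR1.

Now, wouldn't you want the exact minimum of that quadratic picture within your trust radius? Usually not, even if the algebra were free. Expect fewer successful starts per gradient evaluation. The likely explanation is that you obey the picture's mistakes too well, including SR1's unhelpful negative curvature.

Instead, after scaling for your bounds, draw two arrows. One is the gradient. The other is the Newton direction, which is minus the Hessian's pseudoinverse times the gradient. If the matrix is indefinite, replace that second arrow with the eigenvector of the most negative eigenvalue. Orthonormalize the arrows, minimize the quadratic in their plane within the radius, and scale back.

Not every group sees a benefit, so race both solvers from the same points. Call a run successful if it ends within two negative log-likelihood units of the best either found. Divide successes by gradient evaluations, but read the raw count too, because quitting early can look efficient.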